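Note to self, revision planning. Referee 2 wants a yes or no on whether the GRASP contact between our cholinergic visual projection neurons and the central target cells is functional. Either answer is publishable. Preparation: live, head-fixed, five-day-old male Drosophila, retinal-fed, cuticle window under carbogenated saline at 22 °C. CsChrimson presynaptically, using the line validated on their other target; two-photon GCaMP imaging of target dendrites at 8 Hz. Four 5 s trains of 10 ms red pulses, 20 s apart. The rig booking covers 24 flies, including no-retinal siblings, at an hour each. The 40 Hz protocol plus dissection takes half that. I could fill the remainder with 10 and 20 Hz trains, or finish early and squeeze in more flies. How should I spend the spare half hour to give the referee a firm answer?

A clear response at 40 Hz, absent without retinal, would be easy to report, so I should spend the time on whatever would make a flat trace convincing. Lower frequencies could help if 40 Hz caused depression or depolarization block, but I would still expect some release at train onset, and the line already drives another target. Imaging at 8 Hz is ample for 5 s trains. The no-retinal siblings cover visual responses to the red light. More flies would sharpen a small response, but would not reveal one that is systematically suppressed.

Suppression is a real possibility here. I am driving a population of projection neurons in an intact brain, where they may recruit inhibitory neurons that converge on the same target, on top of any tonic inhibition. GABA-gated and glutamate-gated chloride channels could shunt a working cholinergic input enough to leave GCaMP flat. Validation on the other target says nothing about inhibition onto this one. I cannot say that masking will occur, but neither of my proposed options would exclude it, and I could publish a false no.

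Picrotoxin tests this directly, and the open cuticle window gives it access. A typical concentration of about 100 µM should block GABA-A type receptors and reduce glutamate-gated chloride currents. Allowing an assumed 15 minutes for wash-in leaves enough time to repeat the trains on the same dendrites. A response appearing only then would indicate excitation masked by inhibition, while silence in both conditions would support a much firmer no.

I am fairly confident that the best plan is to keep the 24 flies and repeat the 40 Hz protocol in picrotoxin, including in the no-retinal siblings. Because disinhibition can also open indirect routes, I will finish responding preparations with tetrodotoxin, and attribute the response to the contact itself only if it persists when light must drive the terminals without spikes.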